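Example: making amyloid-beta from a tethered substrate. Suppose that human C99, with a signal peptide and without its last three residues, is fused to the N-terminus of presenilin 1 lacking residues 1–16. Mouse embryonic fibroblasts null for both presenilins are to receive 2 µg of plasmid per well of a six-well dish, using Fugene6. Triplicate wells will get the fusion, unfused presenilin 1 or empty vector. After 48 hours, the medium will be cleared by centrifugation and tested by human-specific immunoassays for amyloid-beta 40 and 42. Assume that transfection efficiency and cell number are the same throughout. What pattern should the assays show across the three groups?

Presenilin 1 is the catalytic subunit of gamma-secretase. Cells lacking both presenilins still make its partners, nicastrin, APH-1 and PEN-2, so supplying presenilin restores the enzyme. C99 is its direct substrate. Once the signal peptide is removed, C99 has the amyloid-beta N-terminus exposed and needs only cleavage within the membrane to release the peptide.

Could attaching another membrane-spanning segment stop presenilin from folding or assembling? It would have to force the wrong orientation or disturb a region that the complex needs. However, the C99 tail and the presenilin N-terminus both lie in the cytosol, so joining them preserves the topology of each. Residues 1–16 belong to a flexible region that is dispensable for activity, and the remaining sequence leaves a tether of roughly a hundred residues between the two membrane segments. The catalytic aspartates and the C-terminus needed for assembly are untouched. The fusion should therefore form an active enzyme and supply its own substrate.

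**Only the fusion wells should contain clear amounts of both peptides, with amyloid-beta 40 exceeding 42, probably by roughly five- to tenfold.** Unfused presenilin 1 will restore gamma-secretase activity, but those cells have no human substrate, and the assays discriminate against amyloid-beta made from mouse APP. Empty-vector cells have neither active enzyme nor human substrate. Both control groups should read at or near background in both assays.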